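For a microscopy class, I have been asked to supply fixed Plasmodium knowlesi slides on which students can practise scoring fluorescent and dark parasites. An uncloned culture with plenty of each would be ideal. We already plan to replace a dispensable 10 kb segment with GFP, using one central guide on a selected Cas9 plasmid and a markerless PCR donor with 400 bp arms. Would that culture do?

It would probably be mostly dark, because each arm lies 5 kb from the cut. I will extend both arms to at least 800 bp, which should bring the green share from a small minority to roughly half. Adding another guide is the tempting fix, but editing in this species fades slowly with distance, and extra homology restores much of it. That estimate is only loosely established, so I will let the culture recover for two to three weeks and score a sample myself before fixing slides for the class.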